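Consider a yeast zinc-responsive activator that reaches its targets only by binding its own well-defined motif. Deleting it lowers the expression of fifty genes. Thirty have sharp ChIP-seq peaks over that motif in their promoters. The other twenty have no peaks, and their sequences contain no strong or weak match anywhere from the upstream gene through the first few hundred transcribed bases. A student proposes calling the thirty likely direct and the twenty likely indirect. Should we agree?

A ChIP experiment reports only the binding that it can crosslink and pull down, so some occupied sites leave no peak. For certain factors the loss is substantial, and it may be concentrated near transcription starts or in closed chromatin. You should think of this whenever a gene depends on a factor and carries a nearby motif, yet shows no enrichment. Such a gene stays a candidate, even after two negative ChIP experiments, until a different kind of assay tests it.

Now look at what we were told about our twenty genes. They have no motif, even a weak one, and the search extended past the start site, where a conventional promoter scan might have stopped. This activator needs its motif to bind. There is therefore no site in these promoters for ChIP to have overlooked, and nothing for us to mutate or footprint.

So we agree with the student. The thirty have dependence, sequence and occupancy in their favor, and we list them as likely direct. We list the twenty as likely indirect and move on to asking what changes them, perhaps the mutant's altered zinc supply.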